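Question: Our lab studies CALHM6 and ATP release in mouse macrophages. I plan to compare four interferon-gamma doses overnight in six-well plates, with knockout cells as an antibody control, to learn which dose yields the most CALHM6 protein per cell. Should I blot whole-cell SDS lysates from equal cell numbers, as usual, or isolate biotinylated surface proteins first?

Best answer: A lysate reports abundance without location, which misleads whenever the conclusion depends on a molecule having reached its destination. Cas13 guide RNAs, for example, can be made well yet remain in the nucleus, away from their cytoplasmic targets. Similarly, plentiful CALHM6 gives no detectable ATP release on brief calcium removal, probably because it is still intracellular. Release assays therefore use three hours of poly(I:C) and LPS in normal medium with 1 mM ARL 67156.

You, however, are asking how much protein each cell contains. Much of it may well be internal, but SDS dissolves internal and surface membranes alike, so its location can't change your ranking. Blot the whole-cell lysates as usual.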